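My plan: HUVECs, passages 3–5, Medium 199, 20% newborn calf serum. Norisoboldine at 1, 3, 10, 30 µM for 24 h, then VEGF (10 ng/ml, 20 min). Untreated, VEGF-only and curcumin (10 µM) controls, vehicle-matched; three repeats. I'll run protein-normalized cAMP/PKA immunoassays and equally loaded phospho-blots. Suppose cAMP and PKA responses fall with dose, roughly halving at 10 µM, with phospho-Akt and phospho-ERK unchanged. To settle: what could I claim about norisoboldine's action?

Besides their signalling, treated cells might differ from VEGF-only controls in health after 24 hours of drug exposure. Simple cell loss largely cancels on protein normalization, but sick cells could retain protein while making less cAMP. Halving the response that way would require substantial injury, which should also disturb VEGF-driven Akt and ERK phosphorylation. Provided both remain induced above untreated levels on unsaturated blots, general toxicity is unlikely. A parallel viability measurement, particularly at 30 µM, would confirm this.

A second difference is the starting level. Vehicle effects cancel, but a drug-induced fall in basal cAMP would not, because the untreated baseline comes from cells never given norisoboldine. This could account for part of the reduction, affecting whether it is VEGF-specific without overturning the fall itself. Norisoboldine-only wells would separate the two.

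The supportable claim is that norisoboldine pretreatment dose-dependently reduces cAMP/PKA signalling in VEGF-stimulated HUVECs, by about half at 10 µM, while sparing Akt and ERK phosphorylation at 20 minutes. This argues against blanket VEGF receptor blockade and suggests action at or upstream of cAMP production or breakdown. It does not identify a direct target or show that the change inhibits angiogenesis.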